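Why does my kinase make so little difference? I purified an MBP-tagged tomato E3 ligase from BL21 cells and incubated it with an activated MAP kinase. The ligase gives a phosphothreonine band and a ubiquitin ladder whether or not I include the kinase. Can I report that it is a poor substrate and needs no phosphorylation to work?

That band in your no-kinase lane is the clue. E. coli may have phosphorylated your ligase, occupying its sites and activating it. This is thinly documented, so test it. Strip a portion with lambda phosphatase, repurify, then rephosphorylate half with your kinase and ATP. Compare untreated, mock-treated, stripped and rephosphorylated protein for phospho-signal per tag signal and for activity at equal input. If both fall and then return, phosphorylation probably promotes activity. Claim independence in this assay only if activity survives verified stripping. A phosphatase-resistant band suggests nonspecific binding or inaccessible sites.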